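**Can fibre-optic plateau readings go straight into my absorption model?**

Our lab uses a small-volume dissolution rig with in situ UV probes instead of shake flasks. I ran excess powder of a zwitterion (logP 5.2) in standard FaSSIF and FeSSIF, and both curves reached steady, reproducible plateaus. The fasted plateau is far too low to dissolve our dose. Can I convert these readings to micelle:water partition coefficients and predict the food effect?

**Best answer**

Run more vessels first. A probe reports solubility in whatever medium surrounds it, and yours lack the fatty acids found in the gut. Oleic acid can roughly halve a lipophilic zwitterion's fasted solubility and push fed solubility up or down with pH. Your plateaus could therefore exaggerate fasted absorption and shrink the predicted food effect.

Run each medium with and without added lipids. Use 0.53 mg/mL oleic acid plus 0.027 mg/mL cholesterol for FaSSIF, and 6.5 plus 0.72 mg/mL for FeSSIF. Measure fasted vessels at pH 6.5 and fed vessels at pH 5, 6.5 and 7. Lipid-rich media can scatter light, so confirm the plateaus by HPLC.

Starting with fasted pH 6.5 and fed pH 5, fit S = S0(1 + Kn·B/55.6) + Si(1 + Ki·B/55.6). S0 and Si are neutral and ionized aqueous solubilities, Kn and Ki their coefficients, and B is molar bile salt. Fit the standard and supplemented pairs separately, because nothing in this equation represents lipid composition.

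Simulate both prandial states with each set. Evidence across compounds is thin, so favour the supplemented set only provisionally and check it against fasted clinical exposure.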